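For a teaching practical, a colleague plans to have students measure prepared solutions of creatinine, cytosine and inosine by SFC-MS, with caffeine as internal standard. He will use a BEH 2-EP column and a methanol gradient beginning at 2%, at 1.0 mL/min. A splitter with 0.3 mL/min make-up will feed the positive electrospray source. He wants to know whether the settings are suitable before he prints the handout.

The plan is sound. An early caffeine peak in a gradient that begins at 2% does deserve a second look, because on Torus Diol and 2-PIC those settings give MS areas with an RSD of about 15%. That happens despite make-up flow and consistent retention, and it carries into every concentration calculated against caffeine. With one of those columns, and analytes needing about 14% modifier or more, a start near 10% would be the default.

His column, however, is BEH 2-EP, on which caffeine gives precise areas from 2%. The low start does its intended job of retaining the standard, and there is no precision problem for a higher start to solve. He has no need to compare starting compositions or find another internal standard.

The students should add the same amount of caffeine to calibrators and unknowns, run the normal blank and suitability injections, and read concentrations from a plot of area ratio against concentration. He can keep the 2% start and print the handout as planned.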